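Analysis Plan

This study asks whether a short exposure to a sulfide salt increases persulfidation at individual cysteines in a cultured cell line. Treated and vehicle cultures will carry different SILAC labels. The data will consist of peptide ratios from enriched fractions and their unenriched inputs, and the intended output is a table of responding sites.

We will establish whether induction occurs before naming any sites. Identification alone is insufficient because untreated cells yield many enriched peptides. Brief NaSH or Na₂S treatment can produce almost no measurable increases under assay conditions in which polysulfide, or hours of slow release, elevates most sites. Evidence across laboratories is mixed, however. Salts can raise total persulfidation in other cells within exposures of 1 to 24 hours, and the basis of this difference is untested.

1. A pilot will compare sulfide with vehicle in our cells. A positive control of 200 μM Na₂S₄ for 30 minutes will accompany both the pilot and the main experiment, which will have four replicates with label swaps.
2. Cultures will be quenched in trichloroacetic acid, labeled with iodoacetyl-biotin while denatured, combined, and digested. Streptavidin-bound peptides will be eluted with TCEP and alkylated with iodoacetamide.
3. Each treated-to-vehicle ratio will be divided by the median ratio of non-cysteine input peptides. Eluates will not be centered, as this would remove a general response.
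4. Eluted peptides must contain cysteine and be quantified in at least three replicates. Bead-retained peptides with both labels will be counted to assess disulfide-linked false positives, with about 1-2% expected.
5. A responding site must rise at least 1.3-fold with p ≤ 0.05 by a one-sample t-test of log ratios. Sparse hits will be regarded as possible noise unless they withstand multiple-testing correction.
6. Flat distributions for both donors will trigger troubleshooting of reagents, enrichment, and normalization. A shift confined to polysulfide will be reported as no detectable induction by sulfide. We will then measure total persulfidation after identical treatment and pilot further doses and durations.

Conclusions will apply only to the cells and conditions tested. Detection favors abundant proteins, so rare sites and other biological effects cannot be excluded. Repeated dosing, oxidative stress, or oxidized stocks may give different outcomes.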